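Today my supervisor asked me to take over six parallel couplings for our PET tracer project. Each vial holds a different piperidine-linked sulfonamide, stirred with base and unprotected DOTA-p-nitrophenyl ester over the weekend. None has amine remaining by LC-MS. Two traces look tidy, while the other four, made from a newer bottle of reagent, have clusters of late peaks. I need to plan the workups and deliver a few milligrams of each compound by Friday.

It is tempting to call four reactions poor and collect what little I can. However, amine consumption does not tell me what state the chelator is in. It may carry up to three extra nitrophenyl groups, and those molecules are product I can still rescue. Their source is uncertain, so the bottle is only a suspect.

For every vial I will calculate amine + 386.18, then search upward in three increments of 121.02, or 60.5 in m/z for doubly charged ions. Vials without that pattern can go directly to purification.

The others need 3 hours of stirring at 70 °C to shed the groups. I must do this ahead of evaporation or adding TFA, as the base probably assists. I don't know how these ligands handle warm base, so a few drops of each get tested first.

My endpoint is the disappearance of adducts together with more product, rather than a yellower solution, which spare reagent could also cause. Slow vials get further heating with hourly LC-MS unless they start degrading. Only then will I cool, concentrate and purify them on C18.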